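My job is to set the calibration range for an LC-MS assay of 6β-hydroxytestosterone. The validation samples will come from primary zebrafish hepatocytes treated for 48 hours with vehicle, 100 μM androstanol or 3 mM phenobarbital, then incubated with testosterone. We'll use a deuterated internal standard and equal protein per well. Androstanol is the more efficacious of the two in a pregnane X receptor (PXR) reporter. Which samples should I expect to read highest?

The only hint I have about size comes from a different cell making a different product. Between activating a receptor and accumulating an enzyme lies everything else a cell does, including getting rid of the activator. If that varies by compound, the leader in a simplified assay can fall behind in the real tissue.

Androstanol is a steroid that will sit on liver cells for two days, so it is the one I should doubt. If I built the standards around it as my highest sample, the phenobarbital wells might run off the curve, or I might assume that someone had swapped the labels.

Reasoning alone can't give me the order, and faster steroid clearance is only a hypothesis. What is known for these hepatocytes is that the reporter roughly identifies inducing concentrations while it can misjudge relative maxima. Millimolar phenobarbital gives about twice the 6β-hydroxylation of androstanol, notwithstanding the missing constitutive androstane receptor in fish. Both our doses are well above their half-maximal values, around 0.9 mM and 20 μM, so I expect phenobarbital on top.

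I'll plan for roughly 1,400 pmol/min/mg with phenobarbital and half that with androstanol, and convert these using our protein, volume and incubation time. The absolute rates rest on little evidence, so I'll put the top standard comfortably above the phenobarbital estimate.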